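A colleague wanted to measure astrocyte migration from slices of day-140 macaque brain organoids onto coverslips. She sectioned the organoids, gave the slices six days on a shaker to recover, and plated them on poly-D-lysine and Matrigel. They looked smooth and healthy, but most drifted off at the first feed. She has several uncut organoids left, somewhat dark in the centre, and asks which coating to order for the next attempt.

The six-day recovery should change before the coating does. Brain organoid slices left floating for days can lose their ability to attach despite looking healthy, possibly because the cut surface seals. A new matrix would leave that delay in place.

She should use the same coating and keep her remaining organoids intact until the coverslips are ready. That morning, she should embed them in 3% low-melt agarose, section at 200–250 µm in ice-cold buffered saline, and incubate for just 1–3 hours. The slices should then go directly onto the glass through a wide-bore tip, with medium added gently.

The dark centres are no reason to cut sooner. Dead tissue usually separates, and a ring with a sound rim can attach and send out cells. She should check adhesion when feeding on day two, look for migration around day four, and confirm astrocyte identity by staining.

This advice comes from limited qualitative experience and may not transfer exactly to macaque tissue. Holding back a few sibling slices for later plating would let her check.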